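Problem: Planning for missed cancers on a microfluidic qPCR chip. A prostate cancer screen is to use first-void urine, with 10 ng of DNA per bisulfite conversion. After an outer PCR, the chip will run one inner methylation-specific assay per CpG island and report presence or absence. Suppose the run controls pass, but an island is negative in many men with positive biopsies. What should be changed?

**What happens:** In low-input urine, assays on different regions and strands of the same island often detect different patients. Uneven representation of the island in urine DNA is one possible reason. Simply swapping assays gives up the patients that only the original detects.

**What to do:**

1. Keep the existing assay and add one on another region of the opposite strand, with outer primers under 200 bp apart.
2. Include its outer primers in the first round, and give its inner assay a position on the chip.
3. Report the island as positive when either assay amplifies, retaining the stronger signal.
4. Have the software count that island once.

**What to expect:** Sensitivity rises by a few to about 25 percentage points over the better single assay. Specificity falls by up to about 20 points, usually much less.

Lay out the chip with two assays for each island, and reset the number of positive islands required so that the screen meets your specificity target despite the extra false positives.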